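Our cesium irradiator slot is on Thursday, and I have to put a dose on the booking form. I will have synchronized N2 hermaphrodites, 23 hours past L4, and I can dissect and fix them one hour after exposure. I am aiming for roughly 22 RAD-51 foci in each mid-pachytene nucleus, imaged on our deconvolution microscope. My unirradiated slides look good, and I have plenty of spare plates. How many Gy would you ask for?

Most people would divide 22 by about 2.2 breaks per nucleus per Gy and book 10 Gy. That would probably give you only 12 foci. At one hour, each Gy adds around 0.7 foci, a third of the predicted break yield, so reaching 25 takes about 30 Gy.

Use (target − 5) / 0.7 instead, where 5 allows for background. Your estimate is 24 Gy. It rests on one lab's numbers, and others' findings are mixed, so use Thursday to check it.

Book 0, 10, 20, 30 and 45 Gy, and repeat with a second culture, scoring at least six gonads per dose overall. Take 0.2 micrometer sections, count only mid-pachytene, and leave out the very bright apoptotic nuclei. For fused tracks, divide length by mean focus diameter. Interpolate to 22, then confirm that dose on another batch.

Counts below the predicted break number need not mean your staining failed, and you should not label them as breaks. Don't overshoot for safety, either, because 60 Gy or more shifts where foci sit along chromosomes.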